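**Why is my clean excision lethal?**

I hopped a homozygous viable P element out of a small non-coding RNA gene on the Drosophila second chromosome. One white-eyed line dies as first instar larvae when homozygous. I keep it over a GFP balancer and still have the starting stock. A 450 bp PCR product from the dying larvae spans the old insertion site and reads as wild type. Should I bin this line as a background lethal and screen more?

**Best answer**

Lines like yours arise when transposase cuts out the element and the cell repairs the break. The site can be restored while an indel of a few bases turns up 1–2 kb away, far outside your product. Keep the line and sequence more widely.

Collect nonfluorescent embryos and amplify overlapping fragments covering at least 2 kb on each side, extended to include the whole transcript and promoter. Sequence every fragment, because such small changes look normal on a gel. Do the same for your starting stock, background strain and any other alleles, since the genome assembly cannot separate new lesions from strain polymorphisms. Confirm anything unique to your line with a fresh PCR.

Meanwhile, cross to a spanning deficiency and independent alleles. Failure to complement implicates the locus, while complementation of the deficiency supports your background lethal. Confirm the gene by transgenic rescue.

Evidence for these distant lesions is thin, and their frequency is unknown, so let your own sequences and crosses decide. For now, label the vial "flanks unsequenced, cause undetermined."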